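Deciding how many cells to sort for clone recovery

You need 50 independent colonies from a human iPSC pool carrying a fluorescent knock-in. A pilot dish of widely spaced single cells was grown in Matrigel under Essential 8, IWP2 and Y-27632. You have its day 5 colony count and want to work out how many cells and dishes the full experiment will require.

Scaling up that count risks overestimating the cells required and wasting edited clones. In this albumin-free medium, solitary embedded cells often die even with Y-27632 present. Redo the pilot, seeding in 1% serum albumin plus 10 µM Y-27632 and retaining IWP2. Recovery should be on a par with 10% CloneR. Outcomes vary from lab to lab, so include inhibitor-only, albumin-only and CloneR dishes, running every condition in triplicate. Then use the efficiency you measure in your chosen medium: cells needed = 50 × 100 / percentage efficiency.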